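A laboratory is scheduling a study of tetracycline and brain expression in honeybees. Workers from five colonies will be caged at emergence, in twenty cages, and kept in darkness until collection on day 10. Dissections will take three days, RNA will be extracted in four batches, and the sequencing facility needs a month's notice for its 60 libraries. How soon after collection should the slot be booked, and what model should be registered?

Both decisions depend on whether subjects of one age form one population. Where some mature ahead of others, the sample is a mixture, and a model can't reliably separate treatment from a stage that nobody recorded. Booking for the day after extraction would commit this laboratory to 60 brains of unknown maturity. A surplus of advanced bees in either group could then create false antibiotic effects or mask true ones.

The schedule needs another stage, because dark-caged workers are already divided into nurse-like and forager-like bees by day 8, and far more brain genes can differ by state than by microbiota. Collect, say, 160 bees randomly, with reference nurses and foragers. Take weights and hypopharyngeal gland scores during dissection, and hold the brains frozen. Book the slot late enough to profile every bee's cuticular hydrocarbons, assign states and check them against those measurements before choosing brains.

Register expression ~ treatment + state + batch, with cage nested in colony as random effects. Also register a binomial mixed model, on all 160 bees, testing whether tetracycline changes state. If it does, the 60 brains are drawn randomly, and adjusted and unadjusted results are both reported. If it doesn't, they are chosen to balance states across treatments.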